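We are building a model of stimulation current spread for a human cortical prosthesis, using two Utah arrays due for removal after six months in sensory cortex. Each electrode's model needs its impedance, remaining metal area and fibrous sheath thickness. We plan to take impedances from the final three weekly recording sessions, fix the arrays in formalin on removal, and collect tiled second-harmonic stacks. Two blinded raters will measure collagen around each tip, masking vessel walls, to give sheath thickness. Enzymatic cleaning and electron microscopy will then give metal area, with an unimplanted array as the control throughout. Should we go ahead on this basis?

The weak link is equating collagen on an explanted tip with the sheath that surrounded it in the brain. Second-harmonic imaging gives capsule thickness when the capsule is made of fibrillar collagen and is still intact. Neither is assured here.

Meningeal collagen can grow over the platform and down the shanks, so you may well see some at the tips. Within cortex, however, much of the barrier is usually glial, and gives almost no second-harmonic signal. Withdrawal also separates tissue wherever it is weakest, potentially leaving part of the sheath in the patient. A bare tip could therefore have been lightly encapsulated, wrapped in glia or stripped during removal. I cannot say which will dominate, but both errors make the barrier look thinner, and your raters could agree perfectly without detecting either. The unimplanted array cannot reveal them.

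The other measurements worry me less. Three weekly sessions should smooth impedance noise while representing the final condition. Before treating the collagen even as a minimum, though, I should ask whether removal could add tissue as well as strip it. The tips leave through the pia, which normally contains fibrillar collagen. If that membrane came away over them, it could resemble a sheath that never existed in cortex. Masking vessels would leave the membrane between them, and the unimplanted control never touches pia. The error could therefore run either way.

Go ahead with the impedance and metal measurements, but establish the tissue's origin before modelling it. In stacks taken before cleaning, trace the vessels and overlay them, mirrored, on any pre-insertion photograph of the cortex. Matching paths would indicate original pia. Then check late recordings from those electrodes, since large spikes would suggest the tips lay in cortex and acquired that covering on withdrawal. Exclude such tissue from sheath thickness, and label anything untraceable as undetermined in origin and position. Because glia and lost tissue also go unmeasured, model those electrodes over a range of thicknesses starting at zero.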